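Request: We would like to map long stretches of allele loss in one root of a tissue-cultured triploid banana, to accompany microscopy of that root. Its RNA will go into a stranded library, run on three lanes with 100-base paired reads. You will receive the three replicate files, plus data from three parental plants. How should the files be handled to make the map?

Reply: Reducing several replicates to one answer calls for some thought, because merging them or insisting that they agree suppresses anything real that only some contain. With separate banana plantlets, that matters. They can differ in their deletions or their mixtures of cell lineages, and a consensus can lose even the deletion most widespread in the line.

For that to happen, though, the replicates must contain different biological material. Yours are three readings of one library, and your question concerns only the root that supplied it. No lane can carry a deletion that the others lack.

We will therefore merge the three files as usual, which gives the best depth. We will then select well-covered sites heterozygous in all three parental plants, and plot the root's allele fractions at those sites along each chromosome.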